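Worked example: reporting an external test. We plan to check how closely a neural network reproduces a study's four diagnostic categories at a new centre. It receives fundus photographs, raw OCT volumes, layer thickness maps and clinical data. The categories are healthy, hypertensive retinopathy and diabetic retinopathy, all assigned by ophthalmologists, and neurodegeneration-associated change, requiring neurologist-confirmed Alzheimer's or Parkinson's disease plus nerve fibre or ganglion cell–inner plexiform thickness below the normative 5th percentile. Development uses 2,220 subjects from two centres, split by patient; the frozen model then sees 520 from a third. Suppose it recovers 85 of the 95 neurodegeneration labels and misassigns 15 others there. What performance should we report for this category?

The counts give 85 true positives, 10 false negatives and 15 false positives. Of the 425 subjects in other categories, 410 are therefore correctly kept out of this one.

One concern is that retinal thickness both helps define the label and enters the model, so much of the success could come from learning the 5th-percentile threshold. That is plausible, and it would matter greatly for a claim to detect Alzheimer's or Parkinson's disease independently, since patients with normal thickness cannot receive this label. The stated aim, however, is to reproduce the study's categories. Using a defining measurement is a legitimate way to do that, and even complete reliance on it would leave the measured agreement valid. The frozen model and separate centre make this a proper external test.

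The report should give sensitivity of 89.5% (85/95, approximate 95% interval 82–94%), specificity of 96.5% (410/425, 94–98%), positive predictive value of 85.0% (85/100, 77–91%) and an F1 score of 0.87. The predictive value applies at this sample's prevalence of 18.3%. These figures should be described as external agreement with the study-defined category, with a note that its definition includes OCT thickness available to the model.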